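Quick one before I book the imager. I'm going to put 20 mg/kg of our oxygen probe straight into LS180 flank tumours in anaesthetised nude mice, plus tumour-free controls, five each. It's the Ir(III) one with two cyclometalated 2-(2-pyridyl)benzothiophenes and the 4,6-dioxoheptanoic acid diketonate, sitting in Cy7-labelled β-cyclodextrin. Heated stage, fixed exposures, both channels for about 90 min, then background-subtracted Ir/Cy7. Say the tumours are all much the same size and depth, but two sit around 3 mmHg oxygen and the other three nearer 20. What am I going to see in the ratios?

I first need to know whether this phosphor responds between 3 and 20 mmHg. This type of iridium complex emits near 615 nm with an unquenched lifetime of several microseconds. Allowing for shielding by cyclodextrin and protein, I'd roughly estimate a Stern–Volmer constant of 0.01 to 0.03 per mmHg. That leaves about 92 to 97% of maximum emission at 3 mmHg and 63 to 83% at 20, a moderate but useful gap. Tissue attenuates the iridium channel more than Cy7, but similar sizes and depths make that largely a shared factor.

Could the injection erase the difference? A dose of roughly 0.5 mg in, say, 50 µl of aerated solution brings about 10 nmol of oxygen. A 200 µl tumour holds only about 1 to 5 nmol dissolved, but consumes on the order of a few nanomoles per second. Even allowing for diffusion out of the depot, the disturbance should fade early in the 90 minutes.

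I also wonder about acid, peroxide or glutathione degrading the complex. The diketonate can be displaced in strong acid, but tumour pH of roughly 6.5 to 7 is mild. Peroxide is at micromolar levels against probe approaching millimolar, and chelated iridium(III) exchanges ligands slowly, even with thiols around. To mask the oxygen effect, tens of percent would have to degrade preferentially in the two hypoxic tumours within the session, which seems unlikely.

So I expect the two tumours near 3 mmHg to show higher Ir/Cy7 ratios than the three near 20, by roughly 1.2 to 1.5 times once the injection settles. Comparably injected, better-oxygenated control tissue should generally read lowest. I'd book the imager and compare the later, stable frames, treating the ratios as relative oxygenation unless you calibrate them in tissue.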